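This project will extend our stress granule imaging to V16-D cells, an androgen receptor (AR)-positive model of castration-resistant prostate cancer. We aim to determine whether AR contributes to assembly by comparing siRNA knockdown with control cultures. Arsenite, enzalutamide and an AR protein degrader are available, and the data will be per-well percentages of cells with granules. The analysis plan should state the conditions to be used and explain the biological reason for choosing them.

We will compare assembly over time under enzalutamide plus mild arsenite. The drug sensitizes V16-D cells, but the knockdown delay is established in LNCaP and must be tested here. In LNCaP, it fades by 75 minutes and disappears above about 100 µM arsenite, so a high-dose or late endpoint would overlook it.

1. After verifying knockdown, we will expose both groups to enzalutamide for 24 hours, starting at 10 µM, and add 20 µM arsenite.

2. Parallel wells will be fixed at 30, 60 and 75 minutes, stained for G3BP1 and YTHDF3, and compared time by time.

3. Vehicle and single-agent wells will test whether controls respond only to the combination. If arsenite acts alone, we will first try lowering it. If nothing acts, we will titrate it with and without antagonist. High-dose wells will confirm that both groups can assemble granules.

4. Any lag must recur with an independent siRNA, with major granule protein levels unchanged.

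5. The degrader will test whether acute protein loss is enough. We will verify that AR mRNA persists and score the same early times.

The practical reason for this design is firmer than its biological explanation. Antagonists lower the assembly threshold by inhibiting the AR pathway rather than through general toxicity, and docetaxel or olaparib does not substitute for them. How the inhibition lowers that threshold is unknown.

The cause of the delay is also unsettled. Removing nearly all AR protein for a few hours, with the mRNA intact, does not reduce granule formation. The mRNA might itself support assembly, but the delay rests on one siRNA and could reflect off-target effects or prolonged AR loss. Our degrader arm cannot by itself establish an RNA role.

We will report a confirmed gap that closes as delayed assembly, without claiming a requirement for AR or assigning a mechanism.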